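Dynamic nuclear polarization is meant to strengthen faint magnetic resonance signals, such as those of fungal walls, using a dissolved radical. However long intact fungus steeps in the solution, there may be no gain, whereas grinding the two together works. The dense wall probably holds the radical at a distance.

More generally, time in a bath cannot be counted on to replace a route into the specimen.

**Exercise**

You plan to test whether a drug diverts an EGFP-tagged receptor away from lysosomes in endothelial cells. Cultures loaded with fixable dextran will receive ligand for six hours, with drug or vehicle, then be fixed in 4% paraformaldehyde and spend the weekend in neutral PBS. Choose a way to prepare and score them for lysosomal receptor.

**Solution**

The weekend is another long soak of an enclosed target. Buffer corresponds to the radical, lysosomal membranes to the wall, and acid-sensitive EGFP to the signal awaiting help. Lysosomal GFP can remain hidden after fixation and neutral storage, perhaps through leftover acidity, though that is unproven and we do not know whether a whole weekend's soak would reveal it. Both groups could then look empty, concealing a real diversion.

Permeabilize at neutral pH before reading absent green as recycling or breakdown. Because the cells must keep their shape, detergent replaces the mortar. Give half the dishes in each group 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. Measure background-subtracted GFP within dextran-positive compartments, holding the settings constant. Use the untreated halves to assess masking, and judge drug against vehicle in the permeabilized halves.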